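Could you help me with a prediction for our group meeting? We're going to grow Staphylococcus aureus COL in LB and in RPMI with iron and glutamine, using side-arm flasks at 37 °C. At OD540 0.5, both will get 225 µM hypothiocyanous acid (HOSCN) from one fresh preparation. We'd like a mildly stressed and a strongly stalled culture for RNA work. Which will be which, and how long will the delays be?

You're asking how one dose will act in two environments that differ in many ways at once. It is natural to seize on the best-known difference and reason from there. However, a medium helps determine both how much of a reactive agent reaches the cells and what condition they are in to meet it, and the familiar difference may not be the dominant one.

For you, the familiar difference is reduced thiol. RPMI has little, so most people would label that flask "strong" and expect the broth to blunt the oxidant. They would have the labels the wrong way round, and might blame the curves on swapped flasks.

This has to be learned from the organism: COL is more sensitive to HOSCN in LB. The delay there runs from about an hour at 135 µM to two hours at 250 µM, so predict somewhat under two hours, followed by growth at the usual rate. In supplemented RPMI, predict little or none. We don't know whether something in RPMI removes the oxidant or the cells cope better in it.

Use LB for your stalled sample, and follow both media for four hours beside their own volume-matched buffer controls. Harvest at 30 minutes, and check that viable counts haven't slipped below pretreatment values, dropping to about 175 µM if they have. Before calling the RPMI culture mildly stressed, test for induction of the HOSCN reductase gene merA, since its growth curve is unlikely to show anything.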